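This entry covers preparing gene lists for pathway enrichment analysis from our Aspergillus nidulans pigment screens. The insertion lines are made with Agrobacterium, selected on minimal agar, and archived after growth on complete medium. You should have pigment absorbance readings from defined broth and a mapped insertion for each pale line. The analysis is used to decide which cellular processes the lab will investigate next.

1. Hold the list until nutritional requirements have been checked. Minimal selection can let auxotrophs through, possibly because bacteria and untransformed hyphae nourish them, although this remains unverified. Starved cultures make little pigment, so a few such lines can make biosynthetic pathways look enriched.
2. Reisolate each line from one spore on complete medium, check for bacteria, and wash the harvested spores. This removes helpers and carried-over food.
3. Place equal spore counts on complete, antibiotic-free minimal and screening agars, keeping lines apart to prevent sharing. Compare spread and density with the parent after seven days.
4. Supplement lines that need complete medium with pooled, then single, amino acids, vitamins and nucleobases. Also substitute ammonium for nitrate. Poor growth alone cannot identify the defect.
5. Weigh biomass and reread pigment with and without the rescuing nutrient. Recovery of both points to an indirect effect, so analyze those lines separately and report their number.

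Lines already purified and repeatedly grown alone on unsupplemented minimal medium need less scrutiny, because they have shown their independence.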